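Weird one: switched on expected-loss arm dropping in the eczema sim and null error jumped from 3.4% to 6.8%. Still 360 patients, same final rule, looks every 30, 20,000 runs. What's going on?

Most likely it's the dropping rule itself, starting too early. Monte Carlo error is under 0.2 points, so the jump is real.

1. Expected-loss dropping can inflate error even in correct code. The probable reason is that it closes convincingly good arms too, freezing lucky estimates that can still win. Closing an unlucky control flatters every treatment.
2. If probability of being best is calculated among survivors only, a lone survivor wins automatically and others face less competition. Evaluate success using all original arms.
3. Dropping may misalign indices or remove a control meant to stay open. Track fixed arm IDs and check that protection.

Tabulate false wins by stopping reason and surviving arms, looking for winners or controls closed early. Then replay the same seeds with dropping enabled but impossible to trigger, which should reproduce 3.4%.

If the logic holds, keep 360 patients and delay the first look 30 at a time until error meets your target, with a tighter success threshold as the fallback. Recheck power, only then tune any early stopping, and confirm on fresh seeds.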